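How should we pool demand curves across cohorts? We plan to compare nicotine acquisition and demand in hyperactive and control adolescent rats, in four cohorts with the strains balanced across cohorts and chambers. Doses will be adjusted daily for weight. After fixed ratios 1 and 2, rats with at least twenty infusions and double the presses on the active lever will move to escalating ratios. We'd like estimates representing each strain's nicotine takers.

Batch effects would be most people's concern, but your balancing keeps them from masquerading as strain effects. What matters more is that entry to the dataset depends on succeeding by a set date. Such a gate treats everyone with a longer lag as a nonresponder. In cell biology, a drug that promptly halts division in some human cells appears useless in fly cells on the same timing, when it just takes longer to act, probably through slow uptake.

Your long-lag cases are rats that take substantial nicotine while working both levers. Some discriminate during escalation, plausibly because sloppy pressing no longer buys enough, although the evidence is slim. Your curves would represent only early discriminators, and whichever strain sorts out the levers later would seem to acquire less often than it does.

Fix admission before pooling. Run saline rats of both strains concurrently, with identical cues and schedules, and swap your twenty infusions for the upper 95% confidence limit of the saline mean, using rolling three-session windows from session three. Advance rats that pass on intake even if they fail on levers. If they reach 2:1 in a predefined escalation window, count them as late acquirers, without reapplying the intake threshold, because rising prices reduce consumption. Then pool with cohort as a blocking factor, and present demand both with and without the late acquirers.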